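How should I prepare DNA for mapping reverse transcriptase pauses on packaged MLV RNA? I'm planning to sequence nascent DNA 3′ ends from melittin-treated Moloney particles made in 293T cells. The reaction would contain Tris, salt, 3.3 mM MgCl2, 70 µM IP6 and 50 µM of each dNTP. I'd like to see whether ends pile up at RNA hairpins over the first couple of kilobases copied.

Most people would add dNTPs and IP6 and sequence whatever comes out, but in your buffer very little of that DNA will reach 1.5 kb. The cores also need millimolar ribonucleotides, odd as that sounds for making DNA. Without them you'd have poor distal coverage, and could mistake the ends left by an inefficient reaction for normal pauses.

Put in 6.7 mM ATP, matched to your buffer's pH, or use 6.7 mM CTP. Keep your IP6 where it is. GTP, UTP and additional IP6 all help hold cores together, but none is a substitute. Sequence a no-dNTP sample too, so you can recognize ends that were already there, and take several time points to distinguish pauses from dead ends.

Can you count on this fixing it? For DNA yield under your conditions, yes: either nucleotide gives full activity, though how remains unclear. That alone won't prove that any given peak comes from a hairpin. Add the ATP, confirm long products by qPCR, and build your libraries from those reactions.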